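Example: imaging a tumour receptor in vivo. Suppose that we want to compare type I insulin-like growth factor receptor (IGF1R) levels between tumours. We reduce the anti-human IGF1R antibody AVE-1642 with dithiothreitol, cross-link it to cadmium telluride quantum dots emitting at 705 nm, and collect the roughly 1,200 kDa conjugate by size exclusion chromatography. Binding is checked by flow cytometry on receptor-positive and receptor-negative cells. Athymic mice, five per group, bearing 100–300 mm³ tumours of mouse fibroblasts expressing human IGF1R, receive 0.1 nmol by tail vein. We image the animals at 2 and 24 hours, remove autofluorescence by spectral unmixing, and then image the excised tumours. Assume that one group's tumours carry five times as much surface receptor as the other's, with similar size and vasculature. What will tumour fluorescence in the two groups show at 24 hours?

I'm asking what lets antibody imaging report receptor level. An ordinary 150 kDa antibody circulates for days, penetrates the tumour, and is retained by antigen while unbound material washes out. This conjugate is about eight times heavier and has a nanoparticle surface. Liver, spleen and marrow phagocytes will probably clear most of it within hours. What does leak from tumour vessels will diffuse poorly and linger nearby or be engulfed by macrophages, whether or not it binds. Flow cytometry shows recognition but bypasses all these barriers.

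Could extra receptor still increase retention? That needs receptor to be limiting. If roughly 1% of the dose arrives, that is 1 pmol, against roughly 15 pmol of receptor for 10⁸ cells carrying 10⁵ each. Even the lower-expressing tumour could plausibly capture what reaches it, so delivery sets the signal. Unmixing removes autofluorescence but cannot distinguish bound from trapped dots.

I expect weak, broadly similar tumour fluorescence in both groups at 24 hours, nowhere near a fivefold difference, with bright liver and spleen. Excised tumours should tell the same story. To compare receptor levels, I would use the antibody with a small near-infrared dye at a dose approaching saturation, include isotype and blocking controls, and verify the levels ex vivo.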